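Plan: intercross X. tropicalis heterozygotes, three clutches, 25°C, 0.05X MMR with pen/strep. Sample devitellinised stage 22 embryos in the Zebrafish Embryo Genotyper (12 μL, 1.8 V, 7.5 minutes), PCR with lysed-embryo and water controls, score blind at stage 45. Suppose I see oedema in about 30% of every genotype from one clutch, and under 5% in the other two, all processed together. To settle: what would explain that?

Let's sort the oedema by what it follows. It appears equally in wild types, heterozygotes and homozygotes, so the targeted allele is not the explanation. It does follow the clutch, which points to something those siblings share.

We should consider whether the sampling caused it, since devitellinising and vibrating a stage 22 embryo could damage the epidermis, and a leaky embryo in dilute medium can swell. But all three clutches had the same treatment together, and two stayed below 5%. That puts a low ceiling on the harm the procedure does to ordinary embryos. To reach 30%, it would need one clutch to be unusually fragile, which brings us back to a clutch difference. The shared medium, antibiotics and temperature fail as sole explanations for the same reason.

Could genotyping errors be hiding a real association? We would need extensive misassignment to spread a mutant phenotype evenly over all three classes, and a true effect of the allele should still show up as oedema in about a quarter of each other clutch. It does not, so we can set that aside.

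We are left with a clutch-specific background problem, most likely poor egg quality or the parents' genetic background. Oedema is a common nonspecific outcome in a poor batch of eggs. Since 30% is also compatible with 25% at modest numbers, both parents might carry an unlinked recessive variant, which would affect every target genotype equally, but the percentage alone cannot establish that. We should report that clutch separately and compare genotypes within clutches. To find the exact cause, we can repeat the pairing, keep some siblings unsampled, and cross each parent to another partner. Recurrence near a quarter only in the original pairing would favour a recessive variant, while oedema that follows the mother or disappears in the next spawning would favour egg quality.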